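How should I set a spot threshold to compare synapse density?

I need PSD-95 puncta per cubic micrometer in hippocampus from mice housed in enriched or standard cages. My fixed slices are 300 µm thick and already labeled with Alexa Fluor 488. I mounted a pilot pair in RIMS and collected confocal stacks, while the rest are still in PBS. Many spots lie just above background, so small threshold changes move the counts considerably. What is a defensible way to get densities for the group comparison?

Work on the mounting medium before you settle the threshold. RIMS is roughly 80-88% w/v iohexol, which makes xanthene dyes like Alexa Fluor 488 less bright. No cutoff can recover puncta that have dropped into the noise. Treating both groups alike does not fully protect you either: if one has fainter puncta, it loses more of them, and a brightness difference looks like a density difference.

Because the dimming rises with iohexol concentration, replace much of that iohexol with other index-raising solutes. Swapping in another iodinated contrast agent is unlikely to solve it.

**Make OPTIClear.** Stir 2.0 g N-methylglucamine, 3.2 g iohexol and 2.05 mL 2,2'-thiodiethanol into a small amount of water. Set the pH to 7-8 with HCl and add water to 10 mL. This gives an index of 1.47-1.48 at 32% iohexol.

**Test it against RIMS.** Capture identifiable fields near the surface of spare slices in PBS, then equilibrate each slice in one medium. For OPTIClear, allow about six hours at 37 °C on a gentle rocker, in no less than three tissue volumes. Mount in the soaking solution and capture those fields again with identical settings. For the same puncta, subtract local background and divide the value in medium by the value in PBS. Staying shallow keeps clearing gains from hiding the dimming.

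**Check depth and timing.** Examine signal against background at the bottom of your counting volume, and again after a realistic delay. Take the brightest medium that works there. Give all animals that medium for the same duration, image promptly, and keep the tissue in PBS afterward.

**Then count.** Set one detection rule using negative controls, apply it blind, and divide counts by imaged volume for each mouse.

OPTIClear still dims this dye relative to buffer. Its advantage for synaptic puncta is extrapolated from dye tests and human brain imaging, so let your spare slices decide.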